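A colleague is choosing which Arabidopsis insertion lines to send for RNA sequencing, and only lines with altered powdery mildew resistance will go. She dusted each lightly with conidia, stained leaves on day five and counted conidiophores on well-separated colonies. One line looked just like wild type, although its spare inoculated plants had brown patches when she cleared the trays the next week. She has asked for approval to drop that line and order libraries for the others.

Keep the line until it has been retested. Mildew needs living cells, and these leaves were scored before any visibly died. Light inoculation can also delay and weaken necrosis, so a resistant line could have produced exactly her counts.

The essential change is to inoculate heavily and score later. Expose three-week-old mutant and wild-type plants together to about 100 conidia/mm², checking deposition on agar-coated coverslips. On day seven, stain at least ten leaves per genotype, each from a different plant, with trypan blue. Count mature conidiophores in five random 0.16 mm² fields per leaf, including dead or empty ones. Colonies will have merged, so divide each leaf's total by 0.8 mm². Treat plants as replicates and repeat the inoculation.

She should run a sparse set alongside to assess early growth, and confirm that uninoculated plants stay free of lesions. These settings come from a single mutant, so she may need a pilot to place harvest about three days after lesions emerge. Dropping the line is reasonable if sporulation still matches wild type once necrosis is well established.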